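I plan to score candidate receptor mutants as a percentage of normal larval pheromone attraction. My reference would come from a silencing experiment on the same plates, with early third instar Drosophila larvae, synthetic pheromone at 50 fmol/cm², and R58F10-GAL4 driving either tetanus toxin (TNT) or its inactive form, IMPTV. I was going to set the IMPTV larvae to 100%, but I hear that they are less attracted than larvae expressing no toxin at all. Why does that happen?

They do fall short at that dose, landing between non-expressing larvae and TNT larvae. The inactive protein might injure the neurons, or the weakness might come with the driver, the insertion or the stock's background. Dividing by their score would flatter every mutant and could make a mildly impaired one look normal.

Add larvae carrying UAS-TNT and the driver's empty landing site, with backgrounds matched across your groups. Keep IMPTV to show which part of the loss requires active toxin, but set the non-expressing mean, B, to 100% and score each mutant as 100 × mutant mean/B, with indifference scored as zero.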